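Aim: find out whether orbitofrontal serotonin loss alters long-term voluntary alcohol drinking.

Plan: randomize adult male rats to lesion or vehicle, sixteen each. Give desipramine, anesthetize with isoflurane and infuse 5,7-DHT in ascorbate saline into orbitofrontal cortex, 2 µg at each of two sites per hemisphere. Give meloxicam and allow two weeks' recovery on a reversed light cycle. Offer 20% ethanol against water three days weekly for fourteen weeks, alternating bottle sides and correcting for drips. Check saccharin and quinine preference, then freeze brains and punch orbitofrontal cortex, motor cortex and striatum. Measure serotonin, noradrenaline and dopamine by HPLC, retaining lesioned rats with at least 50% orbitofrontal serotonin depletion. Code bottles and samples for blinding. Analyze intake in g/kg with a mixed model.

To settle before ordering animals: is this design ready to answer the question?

The HPLC result will tell me how much serotonin is in the punch on the day the rat dies, about sixteen weeks after surgery. The question, though, depends on how much was missing while it drank. A cortical infusion of 5,7-DHT destroys local axons while largely sparing their raphe cell bodies, and serotonin axons can sprout and regrow over weeks to months. A good initial lesion could therefore have recovered substantially by the end.

That would make a nearly normal final value ambiguous, since a missed infusion and a recovered lesion would look alike. Unchanged drinking could mean either that orbitofrontal serotonin does not matter or that it returned as drinking became established. The 50% rule adds to the difficulty by discarding rats that may have been well depleted early on. It would also select the poorest recoverers from one arm only, using a measurement that alcohol intake might itself influence.

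The other risks seem reasonably covered. Desipramine protects noradrenergic fibers, and measuring noradrenaline and dopamine checks for lasting collateral damage. Motor cortex and striatum provide a check on spread. Drip correction and side alternation address fluid loss and position bias, while saccharin and quinine address altered taste. Vehicle animals share the surgery and accompanying drugs, so I see no reason to alter those.

I would make two changes before ordering. First, add separate lesion and vehicle rats for HPLC at the start of drinking and around its midpoint, to establish the initial depletion and how long it lasts. Second, keep all randomized rats in the primary analysis, treating terminal serotonin as information about recovery rather than a condition for inclusion. Conclusions about ongoing serotonin loss would then apply only to the period with demonstrated depletion. I am unsure how much reinnervation will occur at this dose, but fairly confident that the present design risks a misleading negative result or a small, biased lesion group.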